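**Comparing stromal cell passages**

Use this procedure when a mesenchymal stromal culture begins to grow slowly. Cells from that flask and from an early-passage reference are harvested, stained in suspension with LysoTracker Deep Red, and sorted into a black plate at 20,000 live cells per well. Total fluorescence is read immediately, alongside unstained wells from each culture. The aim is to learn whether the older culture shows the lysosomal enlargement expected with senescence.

The usual approach expects senescence to raise total fluorescence. That fails in drug-treated spheroids, where reduced viable tissue outweighs slight brightening. Here every well holds the same number of live cells, so the usual reading applies.

1. Subtract each culture's unstained value, because older cells often have more autofluorescence.
2. Divide the older culture's signal by the reference signal. With counts equal, this compares staining per cell.
3. Read a reproducible ratio above one as support for lysosomal enlargement. Confirm senescence with an independent marker, because other stresses also increase staining.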